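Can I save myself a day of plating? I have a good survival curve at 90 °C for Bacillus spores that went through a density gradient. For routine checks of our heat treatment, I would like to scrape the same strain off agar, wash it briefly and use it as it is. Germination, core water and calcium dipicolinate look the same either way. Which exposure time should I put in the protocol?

Measure a new survival curve on the briefly washed spores and take your time from that. Such spores, especially from agar, outlast purified ones in wet heat even when those three properties agree, so your existing curve will probably give too short an exposure.

Use your working liquid and temperature, plot log survival against time, and read off where it reaches your target. Add heating lag and a batch margin, and repeat whenever the washing changes. Few strains have been examined, so no standard multiplier can replace that day of plating.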